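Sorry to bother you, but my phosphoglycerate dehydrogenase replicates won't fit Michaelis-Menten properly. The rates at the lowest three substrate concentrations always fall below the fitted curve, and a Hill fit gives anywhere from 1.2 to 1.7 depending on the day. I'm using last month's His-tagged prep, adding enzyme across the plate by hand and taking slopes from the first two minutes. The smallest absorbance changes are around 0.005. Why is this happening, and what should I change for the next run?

My best bet is that you are underestimating the lowest rates, since a Hill coefficient that wanders between days suggests a measurement problem. A change of 0.005 is only about 1 to 2 µM NADH in a plate, close to reader drift. Adding enzyme by hand also means missing the fastest part of the reaction, especially if the low concentrations are always started first.

That delay matters with this enzyme, because oxidation of 3-phosphoglycerate is very unfavourable and NADH inhibits it, so traces bend early. Look at the raw curves. Flattening points to product buildup or substrate depletion, whereas an initial lag suggests mixing or temperature problems.

For the next run, equilibrate everything to assay temperature, start one row at a time with a multichannel pipette, mix and read immediately. Include no-enzyme and no-substrate blanks, and reverse the substrate order in one replicate. Assuming you are following NADH formation, use 1 to 2 mM NAD and remove product with about 5 mM hydrazine, or with phosphoserine aminotransferase and glutamate. Aim for a linear change of at least 0.02. If you can't get that, use NADH fluorescence or couple to diaphorase and resazurin, leaving out DTT for the latter. If you are running the reverse reaction, keep substrate consumption below 10%.

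The other likely contributor is enzyme losing activity through storage or dilution. Use a fresh frozen aliquot, dilute it just before use into buffer with 0.1 mg/mL BSA, and repeat one reference condition at the start and end. A falling reference rate means instability, and calls for a fresh prep if BSA doesn't help.

The quickest check is to run the lowest three concentrations individually in a cuvette, at two enzyme concentrations. If the rates per unit enzyme rise onto the curve, the plate method was responsible. If they stay low, scale with enzyme and give a consistent Hill coefficient with a fresh prep, I would take the cooperativity seriously.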